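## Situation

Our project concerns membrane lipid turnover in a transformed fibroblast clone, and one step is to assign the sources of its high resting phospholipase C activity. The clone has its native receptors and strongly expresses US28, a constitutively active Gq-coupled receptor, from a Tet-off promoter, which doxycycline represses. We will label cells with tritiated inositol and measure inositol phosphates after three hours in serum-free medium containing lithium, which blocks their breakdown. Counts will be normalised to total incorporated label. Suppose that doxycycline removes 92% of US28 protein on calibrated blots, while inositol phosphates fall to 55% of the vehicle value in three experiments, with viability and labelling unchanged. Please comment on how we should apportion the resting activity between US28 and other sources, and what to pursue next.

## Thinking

The tempting arithmetic gives US28 45% of the activity, or about 49% after correcting for the protein left behind, and assigns the rest to native sources. Let's see whether the two conditions support that.

Doxycycline could have made the cells sick or changed their labelled lipid pool, but unchanged viability and labelling argue against both. A direct drug effect on the pathway remains possible, though nothing here points to one. Serum agonists are absent from both arms, and lithium is present in both.

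What remains is that you are comparing a great deal of US28 with less US28, and have never measured cells without it. The correction assumes that output is proportional to receptor. Yet a strongly expressed, constitutively active receptor can saturate Gq or phospholipase C, and three hours in lithium can limit the supply of substrate in the more active cells. Either would make the last 8% far more productive per molecule than the rest. Excess receptor may also sit in compartments where it signals poorly, and the blot counts it anyway.

Could so little really account for so much? Take a simple saturating response with the starting expression at about thirteen times the half-maximal level. Output is then 93% of maximum, and cutting the receptor to 8% leaves about 51% of maximum. That is 55% of the starting value, with no native contribution at all. Your result therefore fits US28 supplying about half the activity or essentially all of it, and three consistent experiments cannot separate those possibilities.

I am confident that the split is undetermined, although saturation itself is only a plausible risk. I would report that repression removes 45% of the accumulation, making that an approximate lower bound on dependence on US28. Next, knock out the US28 transgene in this clone and repeat the assay with and without doxycycline, which also exposes any direct drug effect. Pursue native sources only if substantial activity survives in cells that have no US28 left.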